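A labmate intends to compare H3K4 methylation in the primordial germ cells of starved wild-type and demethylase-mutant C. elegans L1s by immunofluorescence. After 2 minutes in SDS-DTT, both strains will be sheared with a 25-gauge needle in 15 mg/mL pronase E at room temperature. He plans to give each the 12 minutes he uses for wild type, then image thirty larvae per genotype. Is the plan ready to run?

Twelve minutes may not suit the mutant. The evidence is thin, but strains seem to require roughly 7 to 30 minutes, and uneven antibody entry could mimic altered methylation.

He should first digest coded, equally sized, same-age duplicates of both strains on two days. Checking drops every few minutes from minute 5, he should quench each tube when fragments and single cells begin increasing, using 900 µL of egg buffer per 100 µL of pronase.

Matching endpoints justify a shared time with spot checks. Otherwise, he should end each digestion by eye.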